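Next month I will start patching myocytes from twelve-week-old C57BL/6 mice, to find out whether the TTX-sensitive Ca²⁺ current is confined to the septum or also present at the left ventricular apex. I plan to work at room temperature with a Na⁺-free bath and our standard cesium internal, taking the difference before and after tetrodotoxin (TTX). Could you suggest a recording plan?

Change the internal first, or you will wrongly conclude that the apex has no such current. In your bath, Cs⁺ runs out through Na⁺ channels. TTX stops that flow along with Ca²⁺ entry, so both end up in your difference trace. The apical Ca²⁺ current is smaller than the septal one and gets completely buried. With impermeant N-methyl-D-glucamine (NMDG⁺) inside, apical cells do show inward current at your recording temperature. Potassium won't help, since it flows out too.

1. Fill your electrodes with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA (pH 7.3).
2. Superfuse with 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4). Titrate both solutions with HCl/Tris base.
3. From −100 mV, apply test pulses spanning −90 to −25 mV.
4. Add 10 µM TTX, repeat, subtract, and express the peaks in pA/pF.

Septal cells give inward current even with cesium, but it may read low. Record both regions with the same NMDG⁺ solutions.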